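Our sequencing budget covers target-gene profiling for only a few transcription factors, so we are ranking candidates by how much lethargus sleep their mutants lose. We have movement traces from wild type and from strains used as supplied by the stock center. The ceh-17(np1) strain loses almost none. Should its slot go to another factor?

Genotype and outcross the strain before ranking it. Your measurement arises as follows:

observed difference = mutation effect + background effect + their interaction.

This stock carries fln-2(ot611), and that or another variant offsets the sleep loss. Isolating the first term therefore requires matching backgrounds. Check fln-2 in mutants, controls and mating males, backcross to verified wild type, and remeasure np1 animals lacking ot611 beside both parents.

Totals also discard bout order, so regress sleep duration on preceding motion duration within animals. The normally positive relationship is impaired in both stock and outcrossed mutants.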